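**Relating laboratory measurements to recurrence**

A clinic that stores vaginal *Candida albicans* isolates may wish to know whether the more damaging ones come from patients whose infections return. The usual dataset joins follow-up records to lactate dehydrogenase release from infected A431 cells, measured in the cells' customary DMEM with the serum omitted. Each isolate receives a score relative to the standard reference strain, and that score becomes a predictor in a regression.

The regression is informative only if the assay lets isolates cause damage. Serum-free DMEM leaves most vaginal isolates poorly filamentous, so their scores may reflect background even when the reference performs well. A real association could disappear.

Obtain the scores in serum-free, phenol red-free RPMI-1640, with one yeast per 100 epithelial cells for 24 hours. Using same-plate controls, compute 100 × (isolate − uninfected)/(reference − uninfected). Because support for these conditions is narrow, verify that your clinical isolates form hyphae and reproducibly exceed uninfected wells before fitting any model.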